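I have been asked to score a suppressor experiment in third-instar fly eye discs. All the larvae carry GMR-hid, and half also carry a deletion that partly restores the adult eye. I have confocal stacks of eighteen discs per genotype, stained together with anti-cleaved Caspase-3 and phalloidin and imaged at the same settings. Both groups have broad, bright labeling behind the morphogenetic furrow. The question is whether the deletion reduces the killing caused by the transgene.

Is this antibody adequate for the job? I would doubt it if I needed the baseline in normal eye discs. It can leave those nearly blank even when it labels induced death well. For that question I would check anti-cleaved Dcp-1 on my own controls, since it may reveal dying progenitors just ahead of the furrow, although the evidence is limited and labs get different results.

Here, though, every larva carries GMR-hid. The death is strongly induced, both groups are brightly labeled, and no conclusion rests on an empty image. Caspase-3 is suitable, so I will use the stacks I have.

1. I will have the files coded so that I cannot see the genotypes while drawing outlines.
2. I will check that each stack covers the full depth of the epithelium, and exclude torn or folded discs by the same rule throughout.
3. I will make maximum projections, find the furrow in the phalloidin channel and outline the eye field posterior to it, because that is where GMR drives expression.
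4. I will choose one threshold that captures the labeled cells and apply it to every image.
5. For each disc, I will divide the Caspase-3-positive pixels inside the outline by all the pixels inside it. This allows for differences in the size of the field.
6. I will decode the files, plot each disc and estimate the difference between genotypes with a confidence interval, averaging any discs that came from the same larva.

A lower fraction in the deletion group would support suppression of Hid-induced apoptosis. Similar fractions would mean that I had not detected suppression at this stage. In either case I will name the marker and region, and describe the result as labeled area, since fixed tissue does not give me deaths per hour. I can start on the outlines today.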